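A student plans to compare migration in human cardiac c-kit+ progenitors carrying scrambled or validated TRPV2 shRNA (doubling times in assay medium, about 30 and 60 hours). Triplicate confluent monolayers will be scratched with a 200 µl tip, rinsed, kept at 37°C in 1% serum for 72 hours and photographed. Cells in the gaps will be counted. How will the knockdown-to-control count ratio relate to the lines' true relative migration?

A count in the gap records both the cells that crawled in and any descendants born there. Low serum is meant to suppress the second contribution, but these doubling times were measured in the assay medium, so division continues.

Over 72 hours, controls can double 2.4 times, expanding about 5.3-fold, while knockdown cells double 1.2 times, expanding about 2.3-fold. If TRPV2 had no effect on movement, cells entering at the outset would give a count ratio near 0.44. Later entrants have less time to divide, and steady entry gives a rough ratio of 0.6. Contact inhibition offers little protection, because cells entering the gap are released from it. The bias is therefore as large as a convincing migration defect.

A narrow scratch may also close well before 72 hours. Crowding would then cap the control count and let the knockdown catch up, pushing the ratio towards one regardless of motility.

While the gap remains open, the count ratio will understate the knockdown's relative migration, at roughly 0.5 to 0.7 of the true ratio, exaggerating a defect or creating one. The student should track individual cells over the first 8 to 12 hours, or block division in both lines with a tolerated mitomycin C dose, confirm arrest by EdU, and count before closure.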